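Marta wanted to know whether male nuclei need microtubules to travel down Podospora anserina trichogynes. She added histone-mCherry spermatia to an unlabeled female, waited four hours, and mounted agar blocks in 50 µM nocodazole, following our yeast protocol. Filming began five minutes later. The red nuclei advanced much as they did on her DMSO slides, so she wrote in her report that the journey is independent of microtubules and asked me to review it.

Her conclusion is premature, because bundles probably remained to carry the nuclei. Immediate depolymerization in Podospora takes about 350 µM, and bundles can survive even 175 µM. She should make a 33 mM stock in DMSO and mount tubulin-GFP females in roughly twofold steps from 30 to 350 µM, matching the solvent in controls. She can then rescore migration at the lowest dose that clears trichogyne bundles within her five minutes. The evidence for these doses is thin and results differ between labs, so she must see the bundles vanish herself.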